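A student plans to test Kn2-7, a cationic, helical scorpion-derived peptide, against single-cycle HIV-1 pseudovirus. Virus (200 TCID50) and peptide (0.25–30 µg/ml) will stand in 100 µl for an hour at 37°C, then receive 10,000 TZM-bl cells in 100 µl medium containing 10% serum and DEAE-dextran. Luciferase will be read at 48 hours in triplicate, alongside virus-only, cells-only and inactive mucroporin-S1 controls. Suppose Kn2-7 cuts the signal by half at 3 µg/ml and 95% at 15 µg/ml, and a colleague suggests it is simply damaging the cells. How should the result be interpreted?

Your colleague's concern deserves a look, because cationic amphipathic helices can disrupt cell membranes, and a damaged TZM-bl cell makes less luciferase. Mucroporin-S1 cannot settle this, since an inactive peptide may also be harmless to cells, and your cells-only wells never see Kn2-7.

The question is whether the dose is high enough. Taking the stated concentrations as those in the preincubation, 3 µg/ml is roughly 2 µM. The virus meets that for an hour, whereas the cells meet only about 1 µM, with serum present to bind and degrade the peptide. Even the dose giving 95% inhibition leaves the cells in roughly 4 to 5 µM. Short peptides of this kind usually need around ten to several tens of micromolar to kill cultured cells in serum. Toxicity could therefore contribute at the top of your range, but explaining the whole curve would require unusually strong killing. DEAE-dextran might sensitise the cells somewhat, although its own effect is accounted for if it is in every well. A viral envelope, which cannot repair itself, is the more vulnerable target.

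I would read this as probable antiviral activity, with an EC50 near 3 µg/ml, plausibly through direct damage to the particles. Before reporting it, run a 48-hour viability plate with the same peptide dilutions, serum, DEAE-dextran and cell number, and calculate the selectivity index on a consistent concentration basis. I expect viability to be essentially intact at the midpoint. Adding peptide several hours after infection should also give much weaker inhibition, which would argue against general suppression of the reporter.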